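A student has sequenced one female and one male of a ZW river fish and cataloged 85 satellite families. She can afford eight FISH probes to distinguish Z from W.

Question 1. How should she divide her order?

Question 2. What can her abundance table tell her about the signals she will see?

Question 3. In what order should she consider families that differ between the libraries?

Answer 1. Reserve at least four probes regardless of sex bias, covering highly and moderately abundant tandem families. This share is a rule of thumb, and every probe needs checking in several fish per sex.

Answer 2. It predicts them poorly. Autosomal copies conceal W enrichment, and identical amounts can lie on different arms. Even the strongest female bias, involving megabases, may be individual autosomal variation.

Answer 3. She should start with the most abundant in each direction. Rare families follow, particularly those at least doubled in the female or missing from the male, because they may label only W.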